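The mouse line Aldh1l1-CreERT2 is meant to remove a chosen gene from astrocytes. Its controlling gene is also active in Schwann cells, which wrap nerves in the tongue. A change originating in those nerves can therefore be wrongly ascribed to support cells in the brain.

Probes made from streptococcal capsule sugars are meant to pick out B cells that recognise the capsule. They catch additional B cells, even with double labelling, probably through sialic acid receptors. Although the mechanisms differ, both tools select a wider group than their names promise.

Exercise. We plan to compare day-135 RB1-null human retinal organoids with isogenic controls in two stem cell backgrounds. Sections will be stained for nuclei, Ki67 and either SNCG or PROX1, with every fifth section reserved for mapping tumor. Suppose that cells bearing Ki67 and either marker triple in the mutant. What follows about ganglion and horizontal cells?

Solution. Identity is being inferred from one label under conditions in which its exclusivity is unproven. Any other cells selected will contribute both their numbers and their properties. Like the Schwann cells and bystander B cells, proliferating cone precursors are caught unintentionally: after RB1 loss, they express SNCG and PROX1. The result would not establish neuronal expansion, and can occur while single-cell sequencing shows both neuronal fractions falling.

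The tumor map cannot classify individual cells, and a second neuronal marker may also be shared. Add RXRγ to every counting section, substituting CRX or OTX2 if it excludes control neurons. Verify tumor labelling, because this remedy is still unbenchmarked. In z-stacks, calculate contamination as cone-positive, lineage-positive cells over all lineage-positive cells. Calculate the cycling fraction from the cone-negative candidates alone, and check any cycling candidates with a VSX2 panel before calling them neurons, because progenitors can express PROX1 too.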